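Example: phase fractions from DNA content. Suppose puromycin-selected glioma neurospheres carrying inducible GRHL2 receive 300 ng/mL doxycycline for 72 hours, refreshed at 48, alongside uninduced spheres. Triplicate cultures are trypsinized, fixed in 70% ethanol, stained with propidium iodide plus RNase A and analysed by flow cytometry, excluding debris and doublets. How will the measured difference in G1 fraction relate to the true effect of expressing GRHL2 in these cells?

I picture a cell inside one of these spheres. Doxycycline diffuses in, GRHL2 accumulates over several hours, and the cell spends the next two to three days responding. The drug decays somewhat, but the starting dose and the refresh at 48 hours should keep expression on through harvest.

That cell also experiences doxycycline itself, which its uninduced counterpart does not. Could inhibited mitochondrial translation hold it in G1? That becomes a substantial concern mainly at around a microgram per millilitre and above. At 300 ng/mL for three days, I expect little shift, and parental cells given the same dose could confirm that.

Then the cell spends some minutes in trypsin and washes before ethanol fixes it. It loses its contacts and its signalling changes, but its DNA content cannot change appreciably, because replication takes hours. Only a few cells already finishing mitosis will cross into G1, and that happens in both groups.

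Might GRHL2 make the cell stickier, so that it is discarded as a doublet? It can promote epithelial adhesion, but to distort the comparison, the loss would have to be both substantial and selective for cell-cycle phase. After thorough trypsinization I think that unlikely, and the excluded fractions would reveal a large imbalance.

I therefore expect the measured difference in G1 fraction to track the true effect of inducing GRHL2 for 72 hours, in both direction and approximate size. It is a population average, with G0 counted alongside G1.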